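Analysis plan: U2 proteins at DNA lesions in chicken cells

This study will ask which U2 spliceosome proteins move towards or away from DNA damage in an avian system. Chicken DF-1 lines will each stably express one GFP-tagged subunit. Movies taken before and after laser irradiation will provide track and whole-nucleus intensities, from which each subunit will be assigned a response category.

The outcome will be R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)], using background-subtracted intensities. Departures above or below one that exceed noise in undamaged regions will count as recruitment or exclusion, respectively. Clear responses in untreated cells will be accepted directly, and each subunit will be judged separately.

No subunit will be classed as negative from untreated cells alone. That rule would misclassify SNRPA1-GFP in human U2OS cells, where stable expression yields little or no stripe but inhibitors or transient expression reveal one. As this is not established in chicken cells, every flat trace will trigger a direct test.

Vehicle, 50 μM DRB and 100 nM spliceostatin A will be compared in one session after a one-hour pretreatment, with identical irradiation and a GFP-only control. Subunits that remain flat will proceed to γH2AX staining and transient expression at roughly two to four times their stable level.

Stripes requiring a drug will be classed as inhibitor-dependent, and those requiring transfection will be listed separately. "No detectable recruitment" will be assigned when damage is confirmed and all these conditions are negative.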